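A hasty reader, seeing bacteria disappear from water over bare roughened plastic, would deduct that loss from the killing achieved by a light-activated coating. But the bare surface probably traps cells, whereas the coated one removes few in darkness. The deduction throws away real killing.

Likewise, immune cells in collagen droplets can drift outward even with equal attractant added inside and outside, possibly because collagen binds some. Subtracting this drift understates their response to a deliberate gradient. Each supposed blank produces a signal resembling the one being sought.

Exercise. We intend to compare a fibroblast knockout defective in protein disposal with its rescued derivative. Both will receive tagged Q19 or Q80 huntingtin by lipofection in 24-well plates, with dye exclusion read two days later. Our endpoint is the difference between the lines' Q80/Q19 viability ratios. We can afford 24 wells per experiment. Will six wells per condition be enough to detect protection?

Solution. A replicate calculation assumes that the endpoint preserves the effect. This one uses a treated sample as its blank, and a responsive blank removes signal however precisely it is measured. Q19 occupies the position of the bare plastic or the uniform droplet. If both proteins harm only the knockout, and about equally, the expected difference between ratios is near zero. Extra wells would merely make a false "no protection" more convincing.

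The plastic's background can be set aside because the coated surface lacks it. Expression stress, however, comes with both constructs and belongs in the result.

Normal-length huntingtin can selectively kill cells with defective proteostasis, so reallocate the wells before estimating power. Use triplicates of four conditions per line: reagent only, tag only, Q19 and Q80. Divide each construct's viable fraction by its line's reagent-only mean, and see whether either control drops. Repeat on independent days, and choose the final number of experiments from the variation in those reagent-normalised values.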